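Dear colleague,

Washing cells with a dissolved sugar can help you count the bacteriophage they have swallowed. Certain phage cling to that same sugar on the cell surface, and unless lured away, they are tallied with those inside when the cells are broken open. Uptake then looks greater than it is.

Analysts of marine plankton have a similar chore. Selenite from the growth medium stays on the cells through saline washes, and turns up in the extract as though it had been absorbed. Adding phosphate to the washes reduces it, probably by competing for attachment sites.

Neither assay knows where its signal came from, so the outside is added to the inside. Keep that in mind as we turn to your proposal.

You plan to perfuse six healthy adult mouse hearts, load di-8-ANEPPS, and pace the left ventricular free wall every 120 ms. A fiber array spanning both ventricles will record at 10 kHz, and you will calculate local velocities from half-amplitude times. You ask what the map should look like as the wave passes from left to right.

Your fibers are equally ignorant of origins. The right ventricular wall is the compartment you want, like the cell interior, but it's thin enough that the septum probably adds fluorescence, as the surface adds phage or selenite.

What this does to timing is peculiar to the preparation. Right ventricular upstrokes often shoot up and then climb slowly, and the extra height makes the half-amplitude crossing about 2 ms late. So expect an apparent hesitation on entering the right ventricle. It may be smooth, repeat in all six hearts, and still be wholly artificial.

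No wash will help you, since the septum has to stay. Instead, sort the minimally filtered upstrokes by shape, and see whether the late ones have two phases. Retime every site by its peak Savitzky–Golay derivative, with the shortest window that gives a stable peak on the initial rise, and recalculate the velocities. Expect this to remove about half the error. If a millisecond or so remains, please report both timings, and don't ascribe it to conduction unless unipolar electrograms show it too.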